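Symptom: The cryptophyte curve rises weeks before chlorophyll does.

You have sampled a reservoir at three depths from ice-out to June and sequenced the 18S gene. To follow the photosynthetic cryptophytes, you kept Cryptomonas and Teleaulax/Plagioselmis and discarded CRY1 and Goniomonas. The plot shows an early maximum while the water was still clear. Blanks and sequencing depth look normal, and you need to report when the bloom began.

Likely cause: Cryptophytes lacking chloroplasts can be plentiful before a bloom, and many appear to be classified within the genera you retained. Discarding the named heterotrophs leaves them in your curve. Copy number and declines in other taxa can also raise a read share.

Fix: Date the bloom from plastid-bearing cells.

1. Retrieve fixed cells for each date and depth.
2. Label them by CARD-FISH (signal-amplified in situ hybridization) with a general cryptophyte probe, and counterstain with DAPI.
3. Record whether each labeled cell shows chloroplast autofluorescence, using a known phototroph as a processing control.
4. Calculate concentration as (plastidic labeled cells ÷ all DAPI-stained eukaryotes) × eukaryotes per milliliter.
5. Plot this for each depth, keeping aplastidic cells and reads as separate lines.

Confirmation: This explanation rests on limited field evidence, so test it with a separate CRY1 probe. Early aplastidic counts far above CRY1 counts support it.

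If no cells were saved: Seek monitoring counts. Failing that, report the reads as plastidic and aplastidic cryptophytes combined, and leave the onset date open.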